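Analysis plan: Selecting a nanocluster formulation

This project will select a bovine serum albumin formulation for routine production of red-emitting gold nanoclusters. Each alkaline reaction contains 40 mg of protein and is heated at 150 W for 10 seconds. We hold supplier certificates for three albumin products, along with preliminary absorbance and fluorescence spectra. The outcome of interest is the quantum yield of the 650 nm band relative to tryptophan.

Albumin carrying fatty acids yields modestly brighter clusters, so ranking products by overall cleanliness would mislead. We will treat purity, the larger influence, separately from defatting. Our default will be ≥98% albumin that has not been defatted.

Fresh clusters from ≥98% defatted albumin will be split and given 0, 1, 2 or 6 palmitic acid equivalents (3.86 µg per mg of protein per equivalent), with ethanol and age matched. We anticipate about 1.25 times the unsupplemented yield at six equivalents. Because prior evidence is limited, we will adopt that dose only if yield rises across the series.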